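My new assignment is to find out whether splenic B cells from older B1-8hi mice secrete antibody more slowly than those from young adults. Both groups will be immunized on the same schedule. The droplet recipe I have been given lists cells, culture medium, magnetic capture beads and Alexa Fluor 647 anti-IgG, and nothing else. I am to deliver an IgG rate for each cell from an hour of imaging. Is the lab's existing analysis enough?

Seeing this dye alongside mouse B cells reminds me that it can fade across a whole droplet. That happens when an enzymatic lactate kit is also in the mix, and then I would have to flag the dimmed droplets and get population IgG from a separate run without the kit.

Reading the recipe again, I find no lactate reagents. Alexa Fluor 647 holds steady with the cells by themselves, so my experiment already is the run I would have turned to. There is nothing to gain by splitting the samples.

I will track droplets with a single cell, read the bead signal relative to the droplet, and translate it into IgG using our standards and the droplet volume. The increase per unit time gives each rate. Empty droplets will provide the routine check on photobleaching, and both ages will share the same detection threshold and imaging settings. I will compare the groups with the mouse as the unit of replication, using the existing analysis unchanged.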